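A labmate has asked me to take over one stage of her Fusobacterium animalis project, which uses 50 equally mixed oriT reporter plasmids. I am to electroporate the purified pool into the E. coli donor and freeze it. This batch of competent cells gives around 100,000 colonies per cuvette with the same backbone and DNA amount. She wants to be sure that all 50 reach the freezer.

Coverage becomes difficult when F. animalis is receiving plasmids by mating. Its very low uptake is the reason for using billions of recipients and a brief ethanol exposure. My stage ends in E. coli, so that barrier is absent. I need about 50 × ln(1,000), or 345, independent transformants for 95% confidence, and one cuvette supplies hundreds of times more. I will electroporate normally, recover and select with the donor's required supplements, and count a dilution. Then I will pool the colonies, check representation by sequencing and freeze them.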